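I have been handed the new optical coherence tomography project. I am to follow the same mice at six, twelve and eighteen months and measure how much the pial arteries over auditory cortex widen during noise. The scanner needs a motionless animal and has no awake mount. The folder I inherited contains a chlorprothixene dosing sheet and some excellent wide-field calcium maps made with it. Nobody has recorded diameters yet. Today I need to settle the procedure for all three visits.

Those maps tell me nothing about whether the arteries can respond. Chlorprothixene can almost erase dilation while leaving wide-field calcium nearly normal, and a different scanner cannot recover a movement that never happens. If my young mice barely dilate, I will have no decline to detect. Longer sounds won't rescue it.

So I will drop chlorprothixene entirely, even as premedication. After brief induction, I will hold about 1% isoflurane at every visit and wait for resting diameter to settle. That should preserve or enlarge dilation, whereas going above roughly 1.5% reportedly blunts it.

I will start with 2 seconds of 80 dB white noise and revisit the same segments. Because the peak comes late, especially in arteries wider than 50 µm, anaesthetised pilots must set my search window and trial spacing. From trial averages, I will calculate 100 × (peak − baseline) / baseline, and also log baseline, onset and peak time.

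The evidence is thin and laboratories disagree, so I must first see dilation well above silent-trial fluctuations. My conclusions will apply to anaesthetised mice.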